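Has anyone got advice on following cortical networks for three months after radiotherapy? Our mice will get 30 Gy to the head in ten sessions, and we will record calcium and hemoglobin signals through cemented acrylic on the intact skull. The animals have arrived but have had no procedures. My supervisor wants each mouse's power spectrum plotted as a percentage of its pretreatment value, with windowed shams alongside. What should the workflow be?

Complete the radiation before you put any windows on. An acrylic and dental cement implant can lose optical quality during a course like yours, however well plain acrylic tolerates X-rays. Your supervisor's plot would count that loss as brain injury, and steady values in the shams would be falsely reassuring because their implants were spared.

Assign age-matched animals randomly to treatment or anesthesia only. Counting the last fraction as day 0, implant everyone around days 7–14, provided skin and weight are satisfactory. That timing is only a practical guess. Let them recover, habituate them to the holder for a week, and record near days 28, 56, and 84.

After removing hemoglobin absorption from the calcium signal, plot power relative to the unirradiated group imaged at that same visit. An even reduction across frequencies hints at optics, while a band-specific reduction above the noise floor points toward biology.

The warning has little formal evidence behind it. If your supervisor insists on baselines, first verify in living mice that exposed and sham windows stay optically equivalent for all three months.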